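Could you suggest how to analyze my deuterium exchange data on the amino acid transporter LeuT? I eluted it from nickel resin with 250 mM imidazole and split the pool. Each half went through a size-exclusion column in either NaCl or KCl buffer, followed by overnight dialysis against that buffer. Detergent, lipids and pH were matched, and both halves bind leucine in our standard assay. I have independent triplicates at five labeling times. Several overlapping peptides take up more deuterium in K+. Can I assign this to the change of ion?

Go ahead with the ordinary two-state comparison, and attribute reproducible differences to replacing Na+ with K+.

Nickel-purified protein needs extra controls when the eluate is simply diluted into the two buffers. Imidazole then remains, and it can alter exchange in just one state, so even equal amounts may fail to cancel. Your samples went through size exclusion and dialysis into their final buffers. That removes the imidazole, so you have no need for an add-back experiment.

1. For every peptide and time, subtract mean uptake in Na+ from mean uptake in K+.
2. Calculate the standard error as √(s₁²/3 + s₂²/3), where s₁ and s₂ are the standard deviations of the two triplicates.
3. Set a significance threshold from your own scatter. Values around 0.3–0.5 deuterons are a rough guide.
4. Give most weight to differences that hold at consecutive times and across overlapping peptides, and map those onto the structure.

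Report the regions that pass as exchanging more readily in potassium than in sodium, and describe the buffer exchange in your methods.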